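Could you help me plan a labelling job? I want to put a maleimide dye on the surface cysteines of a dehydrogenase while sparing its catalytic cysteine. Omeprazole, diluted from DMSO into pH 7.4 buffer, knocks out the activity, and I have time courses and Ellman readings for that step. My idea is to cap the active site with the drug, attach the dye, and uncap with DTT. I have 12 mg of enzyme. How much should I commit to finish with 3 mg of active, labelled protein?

Commit only a pilot amount, because the cap may never come off. The DTT-cleavable disulfide you are counting on comes from acid-activated omeprazole. Drug kept neutral can form an adduct that resists reduction, probably a thioether at benzimidazole carbon 2, so your active yield could be close to zero.

First, run the capping reaction without dye. At roughly 75%, 50% and 20% residual activity, transfer aliquots into 5 mM DTT and follow them beside a DTT-free sample. Only a rise in activity counts as uncapping. A level trace means that DTT has quenched the remaining drug.

Second, count thiols before and after 15 minutes with DTT. Centrifuge, desalt and remeasure protein, then use Ellman's reagent in SDS. With a 1 cm path, thiols per monomer = ΔA412/(13,600 × molar monomer concentration).

Scale up only if both activity and thiols return. If neither does, pilot acid-activated drug at the same final pH, or choose another protecting reagent. Evidence for the resistant adduct is narrow and its structure is inferred, so let your own enzyme decide.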